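A biochemist tracing lipid synthesis with labelled galactose would naturally assume that lowering glucose improves labelling, since less tracer is diluted. Yet fibroblasts reportedly label much less well, probably because they need glucose for energy and building blocks. Providing the input of interest achieves little when a supporting one is scarce.

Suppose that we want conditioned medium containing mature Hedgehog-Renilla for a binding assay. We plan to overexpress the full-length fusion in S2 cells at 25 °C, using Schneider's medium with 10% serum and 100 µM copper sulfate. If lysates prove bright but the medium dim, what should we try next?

Here too, one input is pushed while the rest are taken for granted, so output may stall on whatever is scarcest. Precursor corresponds to the galactose, and cholesterol to the glucose. Hedgehog needs cholesterol to cleave itself, insect cells cannot synthesise it, and uncleaved protein stays largely inside. Blaming the membrane anchor would mean abandoning recoverable yield.

For fibroblasts, keeping the regular medium suffices. For Hedgehog, even complete medium can fall short: added cholesterol increases cleavage and secretion, though it does not boost secretion of anchorless HhN. Add 4 µL of a water-dispersible 250× concentrate per mL for five days, renewing it at every medium change and for the 36-hour induction. Against an unsupplemented flask, look for brighter medium and a shift on lysate blots from 80 to 56 kDa.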